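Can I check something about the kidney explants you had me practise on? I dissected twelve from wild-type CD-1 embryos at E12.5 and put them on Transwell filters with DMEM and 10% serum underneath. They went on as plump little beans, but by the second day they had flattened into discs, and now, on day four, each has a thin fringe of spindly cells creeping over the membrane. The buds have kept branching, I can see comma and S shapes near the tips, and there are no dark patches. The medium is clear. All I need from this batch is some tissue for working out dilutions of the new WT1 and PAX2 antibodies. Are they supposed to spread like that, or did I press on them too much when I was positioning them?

Yes, they're supposed to spread like that, and you haven't pressed too hard. Kidneys on a filter flatten under the surface tension of the thin film of medium, and the spindly fringe is ordinary stromal outgrowth. Continued branching with comma and S-shaped bodies means they are healthy, and they already have the structures you need, so I'd fix them today.

1. Leave them on the membrane and fix in 4% paraformaldehyde for 20 minutes. Do a few in cold methanol for 10 minutes instead, in case either antibody prefers it.
2. Cut out each explant with a margin of membrane to use as a handle. Block for an hour in PBS with 0.3% Triton and 5% serum from the secondary's host species.
3. Try each antibody overnight at 4°C at three dilutions around the datasheet's suggestion, such as 1:100, 1:300 and 1:1000. Keep one explant without primary.
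4. Wash three times for an hour each, add secondary at about 1:500 overnight, then wash again and mount tissue side up.

WT1 should be brightest in developing podocytes and weaker in cap mesenchyme, while PAX2 marks the ureteric bud, cap and early nephrons. Choose the most dilute condition that gives crisp nuclear staining.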